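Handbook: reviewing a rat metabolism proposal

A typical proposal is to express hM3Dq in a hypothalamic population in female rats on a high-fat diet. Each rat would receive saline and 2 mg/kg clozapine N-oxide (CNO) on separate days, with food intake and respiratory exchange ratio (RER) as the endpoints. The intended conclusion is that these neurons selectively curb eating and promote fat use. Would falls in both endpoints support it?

Those endpoints alone would not establish selectivity, because they cannot reveal a general metabolic suppression. In male mice at 22 °C, activating BDNF neurons of the medial nucleus of the solitary tract with CNO doses approaching 1 mg/kg lowers energy expenditure and body temperature as well as intake and RER. In a rat hypothalamic circuit, this is a risk to check. Amend the proposal as follows.

1. Add expenditure and body temperature to the endpoints. Without them, a cool rat with a slowed metabolism could be scored as one that is merely less hungry.

2. Replace the single dose with a series. Start with saline and 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally, adding the proposed 2 mg/kg if it remains a candidate. Although 0.03 mg/kg works without detectable suppression in the mouse BDNF preparation, it cannot be assumed to suit another species, sex or circuit.

3. Give every dose to receptor-negative littermates. Matching suppression in the two groups points to CNO itself, whereas suppression restricted to hM3Dq rats points to the neurons.

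4. Plot the whole test period, paying most attention to the first few hours. A brief decline can disappear in an overnight mean.

5. Choose an effective dose that spares both expenditure and temperature. This is the decisive step, since an effect that survives without suppression does not depend on it. If both measures remain normal throughout at 2 mg/kg, that dose need not be lowered for this reason.

6. Word the RER conclusion narrowly. Eating less lowers RER, so even a fall at a sparing dose does not by itself show that the neurons directly promote fat use.

7. Agree on the reporting rule beforehand. If the effects vanish whenever suppression does, the series has not separated them, and they must be reported together. If an effective sparing dose emerges, approve the main experiment at that dose.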